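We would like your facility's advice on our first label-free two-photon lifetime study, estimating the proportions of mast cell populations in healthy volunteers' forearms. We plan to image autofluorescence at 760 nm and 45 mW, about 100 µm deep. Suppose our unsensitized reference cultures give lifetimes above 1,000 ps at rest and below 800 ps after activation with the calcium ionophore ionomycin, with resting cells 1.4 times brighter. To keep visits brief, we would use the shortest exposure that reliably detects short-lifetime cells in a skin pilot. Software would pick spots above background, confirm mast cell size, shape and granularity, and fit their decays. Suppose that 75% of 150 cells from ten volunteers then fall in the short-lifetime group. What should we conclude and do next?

The tempting reading is that three quarters of forearm mast cells are activated, which would be surprising in healthy skin. Sampling noise is unlikely to create that majority unless a few volunteers supplied most cells. Other cell types could contribute, although your morphology checks reduce that risk. Those checks, however, only apply to spots the software has already found.

Your exposure rule seems safe because activated cells are dimmer in culture, so detecting them should guarantee detecting resting cells. Yet nobody has measured that brightness order in skin, and a pilot tuned on short-lifetime cells cannot reveal what it misses.

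Could the order reverse? Skin mast cells are generally more mature and heavily granulated than cultured ones, and they carry IgE, unlike your references. Ionomycin also drives a harsh discharge that may dim cells by emptying them. In tissue, a quiet cell might have weak NAD(P)H fluorescence, while a mildly stimulated one accumulates free NADH and becomes both brighter and shorter-lived. Resting cells would then sink into the elastin and collagen background first.

Against this, a longer lifetime does mean more light per molecule when only quenching changes. But fluorophore amount and composition can change too, and a factor of 1.4 is little margin. I cannot say the reversal occurs, but with exposure set at the detection limit, selective loss is too plausible to dismiss. An evenly split population would give your result if you found long-lifetime cells one third as efficiently.

We would therefore image the same fields in a few volunteers with several times longer accumulation at unchanged power, saving individual frames. Run detection independently on the initial short portion and on the full sum. If the added cells are mostly long-lived, lengthen the study exposure until the proportion levels off. If the proportion holds, your brief protocol is supported.

Until that comparison is done, conclude only that 75% of the detected cells had short lifetimes, without presenting it as the activated share of mast cells in skin.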